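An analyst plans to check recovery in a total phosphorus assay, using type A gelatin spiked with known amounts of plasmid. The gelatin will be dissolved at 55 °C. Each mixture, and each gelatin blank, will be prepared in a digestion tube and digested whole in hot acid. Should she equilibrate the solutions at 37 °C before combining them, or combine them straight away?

Two polymers may be meeting here while one is still hot from dissolving, and temperature at that moment can alter the structures they form. For gelatin and plasmid, mixing at 55 °C can more than double particle diameter and broaden the distribution. That may well happen in these tubes.

To affect the answer, though, particle size would have to influence either the portion sampled or the signal. No portion is withdrawn, so settling cannot bias the sample, and complete digestion destroys every particle before measurement. Coarse and fine complexes made from the same amount of DNA yield the same phosphate.

She should combine the solutions straight away, digest them, subtract the gelatin blank and calculate recovery as usual.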